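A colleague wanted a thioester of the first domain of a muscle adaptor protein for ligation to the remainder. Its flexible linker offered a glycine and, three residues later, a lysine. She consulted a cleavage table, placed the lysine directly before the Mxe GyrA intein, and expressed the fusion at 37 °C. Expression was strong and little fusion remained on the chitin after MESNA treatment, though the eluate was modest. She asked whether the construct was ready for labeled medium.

I would try the glycine first. Finding little fusion on the beads says nothing about how much reached them intact. Lys, like Arg and Gln, can permit enough hydrolysis during warm expression to waste nearly half the fragment. Gly usually survives much better, and a long incubation in concentrated thiol gives good recovery despite its low ranking.

She should grow both constructs unlabeled at 25 °C for about six hours and run the cells on a gel without reducing agent. After dividing each band's intensity by its mass, she can calculate the loss as intein/(intein + fusion). For Gly, she should hope for no more than about a tenth.

Next, she should load chitin in thiol-free buffer and apply 200 mM MESNA in well-buffered HEPES, pH 7.4, for 12 hours or longer at room temperature. She should inspect the beads, look for the thioester's extra 124 Da, and try a ligation near 1 mM.

Reports on Gly are mixed, so her own yield of functional, ligated protein per liter should settle the choice.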